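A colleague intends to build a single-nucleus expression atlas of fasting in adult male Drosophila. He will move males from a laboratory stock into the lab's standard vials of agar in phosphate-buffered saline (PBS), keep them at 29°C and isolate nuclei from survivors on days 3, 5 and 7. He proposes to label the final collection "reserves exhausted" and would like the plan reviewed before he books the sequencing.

How long a starving fly lives can depend on the medium beneath it. In one laboratory genotype, and possibly others, females at 29°C die sooner on PBS than on agar carrying the minerals and buffer of the chemically defined holidic diet. On the latter they reach about ten days at most. The advantage is said to be smaller in males, so he cannot assume that either medium will leave him survivors on day 7.

The most useful change is therefore a pilot. He should prepare 2% agar with the holidic ions, trace metals and acetic acid buffer, taking mineral quantities from the published recipe. The buffer supplies 10 kcal per litre of finished medium. Sugars, amino acids, lipids, lipid-related metabolites, nucleic acids and vitamins all stay out.

Next, he should divide a single batch of males between this and 2% PBS agar, giving each a few vials of 15. The vials stay at 29°C and 65% humidity, with transfers every second day and two death counts daily. Longer survival on mineral agar would make it the medium for the whole atlas. Without a gain, his standard vials will do.

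The pilot curve should then set the collection days, so that the last one falls while enough males are alive. The atlas also needs a fed reference, and a collection by day 2 if these males succumb quickly.

The proposed label needs its own evidence. Being close to death does not demonstrate empty stores, and mineral agar has not been shown to make survival a better guide to them. He should measure triglyceride and glycogen in dying males and in siblings from each collection.

My recommendation is to run the pilot before booking, and to label samples by time without food until those assays are in.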